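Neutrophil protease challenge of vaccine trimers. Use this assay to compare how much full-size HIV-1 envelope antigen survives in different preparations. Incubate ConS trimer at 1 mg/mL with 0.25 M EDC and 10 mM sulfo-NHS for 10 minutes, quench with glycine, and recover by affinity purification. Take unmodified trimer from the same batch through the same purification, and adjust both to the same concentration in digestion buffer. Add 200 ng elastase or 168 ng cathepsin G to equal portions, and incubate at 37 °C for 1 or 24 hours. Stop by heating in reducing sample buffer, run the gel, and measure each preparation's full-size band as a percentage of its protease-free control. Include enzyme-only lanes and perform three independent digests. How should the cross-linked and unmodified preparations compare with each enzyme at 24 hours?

Proteases cut most readily where a chain is exposed and flexible. Elastase prefers small aliphatic residues, while cathepsin G prefers aromatic residues and leucine and also accepts lysine. EDC joins neighbouring carboxyl and amine groups, restricting local unfolding and holding nicked chains together even in reducing sample buffer. Score the cross-linked preparation at its high-molecular-weight band and the unmodified one at its protomer-derived band.

Linking lysines may remove a few cathepsin G sites, but its many hydrophobic sites remain, and elastase does not rely on lysine. Any protection gained this way would also be real survival of full-size antigen, which is what the assay measures, so it does not alter the comparison.

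At 24 hours, the cross-linked preparation should retain a higher percentage of its full-size band with both enzymes. The unmodified trimer should show greater loss than at 1 hour, with smaller fragments appearing. Report the mean and spread of the three digests for each enzyme as full-size antigen remaining.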